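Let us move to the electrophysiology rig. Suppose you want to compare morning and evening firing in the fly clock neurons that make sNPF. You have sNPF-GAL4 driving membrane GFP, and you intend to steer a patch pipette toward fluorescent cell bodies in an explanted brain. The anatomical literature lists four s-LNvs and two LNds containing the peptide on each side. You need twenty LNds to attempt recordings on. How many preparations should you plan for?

Most people would multiply two cells by two sides and plan five brains, which assumes that the driver marks every cell containing the peptide. A driver may copy only part of a gene's regulation. sNPF-GAL4 can light up the mushroom bodies while leaving clock neurons undetectable, even with antibody-stained 40xUAS-mCD8::GFP. Expect roughly none in females and fewer than 0.5 of each class per hemisphere in males. Live fluorescence is unlikely to do better.

That guidance comes from sparse evidence on one line, so check yours before booking the rig. Fix each sex around ZT20, locate the cells with Timeless and PDF antibodies, and count GFP within them. Then confirm that positives are visible live.

You need about k/(2rf) brains for k cells, where r is positives per hemisphere and f is the usable fraction of hemispheres. If r were 0.2, twenty cells would take fifty brains even with perfect dissections. When r is that low, choose another driver and count its labeling too.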